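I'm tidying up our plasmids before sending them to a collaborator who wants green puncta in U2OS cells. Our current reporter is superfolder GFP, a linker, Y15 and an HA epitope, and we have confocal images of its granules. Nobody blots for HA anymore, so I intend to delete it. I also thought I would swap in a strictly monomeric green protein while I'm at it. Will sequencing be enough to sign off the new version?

That HA epitope is all that separates Y15 from the C-terminus. Deleting it can sharply weaken assembly, even though the plasmid will sequence perfectly. Leave it in, or move the whole tag to the front, followed by a short glycine linker and the protein. Don't assume that another tail will do, since the mechanism is unknown and the evidence covers only this cargo with HA.

The fluorophore swap could cost you the puncta separately. Superfolder GFP dimerizes weakly, which probably ties fibrils into visible granules, whereas a monomer may assemble yet look uniform. For your collaborator, I would send the original.

If you do rebuild, test the N-terminal, HA-tailed and tail-free versions at equal expression, with untagged and central-proline controls. Remove untransfected-cell background from each polarization channel and find r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), using the parallel and perpendicular intensities and your detector correction G. Working superfolder fusions should give about half the control value. Uniform cells with low r probably hold small clusters, which you can check by pelleting.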